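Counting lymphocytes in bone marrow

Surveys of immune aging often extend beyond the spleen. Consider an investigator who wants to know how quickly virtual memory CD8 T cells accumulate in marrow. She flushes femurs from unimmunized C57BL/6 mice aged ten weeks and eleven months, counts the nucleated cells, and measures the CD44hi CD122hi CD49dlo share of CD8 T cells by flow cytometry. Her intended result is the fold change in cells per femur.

The age of the older mice is the telling detail. At eleven months, Ly49+ regulatory CD8 T cells are near their peak in the spleen, and they satisfy all three gating criteria. If marrow is similar, their expansion will be credited to virtual memory cells. The two populations later diverge, with only virtual memory cells continuing to accumulate. They also differ genetically, as only virtual memory cells evidently require T-bet. Taking a ratio between ages or genotypes therefore does not remove the error.

The remedy is to resolve the gate with an additional stain, anti-Ly49C/F/I/H (14B11). Naive CD8 cells define negative staining, and NK cells supply a positive reference. For each animal, measure the Ly49+ fraction of the gate, f, and calculate:

Virtual memory cells per femur = gated cells per femur × (1 − f).

Compute the fold change from these values, and report Ly49+ cells separately. Files lacking Ly49 describe only the combined population.

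The distinction was drawn in spleen, and agreement among laboratories is incomplete. Anyone applying it to marrow should stain paired spleens and test for Helios enrichment in the Ly49+ cells of both tissues.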